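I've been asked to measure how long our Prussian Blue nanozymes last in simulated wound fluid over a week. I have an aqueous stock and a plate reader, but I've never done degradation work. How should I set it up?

I'd follow the loss of blue color daily and back it up with released iron and catalytic activity at a few time points. Absorbance alone can't distinguish breakdown from settling or reduction to colorless Prussian White.

Start with a one-day pilot. Scan a dilution series in your wound fluid from 400 to 900 nm and choose a concentration giving an absorbance near 0.8 at the roughly 690 nm peak, often 25 to 100 µg/mL. Keep that wavelength throughout. If no fluid recipe is specified, equal parts fetal bovine serum and saline containing 0.1% peptone is common. Prussian Blue breaks down faster as pH rises, so buffer at 7.4 with 25 mM HEPES and check for drift. Add a pH 8 condition if chronic wounds are the target.

Prepare three sterile 1 mL tubes per time point, keeping the stock below 10% of the volume. Include particles in water and particle-free fluid as controls. Incubate in the dark at 37 °C with gentle shaking, and harvest at 0, 1, 4 and 24 hours, then daily. Separate capped tubes avoid the evaporation and contamination that spoil week-long plates.

At each harvest, note any sediment, resuspend, and scan 200 µL against fluid of the same age. Plot the percentage remaining relative to time zero in prewarmed wound fluid, read within about a minute of mixing, with a separate reference for each pH. Don't use the water control as 100%. Moving to pH 7.4 reversibly shifts the peak and can lower it by roughly a fifth within seconds, which you would miscount as breakdown.

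On days 0, 1, 3 and 7, pellet the particles at about 20,000 g for 30 minutes, checking that the supernatant has no blue peak. Send the supernatant for ICP iron analysis, which captures the cyanide-bound iron that colorimetric kits miss. Wash the pellet, restore its original volume, and measure activity, using TMB and peroxide at pH 4 and 652 nm for peroxidase-like behavior.

Report the time to 50% loss of color and activity, or the percentage left on day 7. If the pilot fades substantially overnight, move most of your time points into the first day.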